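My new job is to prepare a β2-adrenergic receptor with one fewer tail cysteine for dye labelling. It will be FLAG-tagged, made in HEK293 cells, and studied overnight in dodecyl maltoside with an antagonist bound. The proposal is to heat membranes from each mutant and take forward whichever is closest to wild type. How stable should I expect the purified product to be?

I would be predicting behaviour in a micelle from behaviour in a bilayer. But stability belongs to a protein together with its surroundings, and something dispensable in one place may hold it together in another.

This receptor has a palmitoylated tail, as CB2 does. In CB2, losing the acylated cysteine goes unnoticed in membranes and is very damaging in detergent, while changing a nearby one does roughly the opposite. Anchoring by palmitate is a plausible explanation, though unproven. So my apparently harmless mutant could be the one that dies overnight. With a different receptor and detergent, that's only a suspicion, but I can't promise wild-type stability.

To find out whether the order reverses, I'll purify wild type and all the functional mutants on a small scale into the same dodecyl maltoside and antagonist. I'll try 40 °C, adjust until wild type decays measurably, and rank by surviving activity, even if the membranes disagree. I'll also confirm where palmitate sits in our material by tandem mass spectrometry, without reduction or alkylation. Then I'll give the best mutant that keeps that site a full overnight trial.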